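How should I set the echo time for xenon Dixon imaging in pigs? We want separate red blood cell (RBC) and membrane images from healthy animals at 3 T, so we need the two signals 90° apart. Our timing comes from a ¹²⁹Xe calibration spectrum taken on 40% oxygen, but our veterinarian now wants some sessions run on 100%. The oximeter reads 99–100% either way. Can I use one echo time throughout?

Recalibrate at each oxygen setting, because the frequency gap that sets your timing will probably shrink. Unlike the human RBC peak, the pig peak moves down with oxygenation, and it seems to continue after hemoglobin saturates. The membrane remains near 197 ppm, so expect the gap to close from about 12 to 10 ppm.

At 3 T, 1 ppm is about 35 Hz. The idealized time to reach 90° is 1/(4Δf), which lengthens from about 0.60 to 0.71 ms. Keeping the old timing would give roughly 75° and mix your two images. Phase also accumulates during the pulse, so confirm the actual echo time spectroscopically.

Here is how I would build the calibration.

1. Estimate the RBC position from arterial oxygen pressure as 208.8 − 0.01 × (PaO₂ − 180) ppm, staying within about 180–390 mmHg. At the top end, allow for an RBC line about 10 Hz wider and an RBC-to-membrane ratio about a fifth larger.
2. Collect spectra at both settings and a few between, in shuffled order, at one inflation volume and before any gadolinium. Give each setting about 20 minutes, then take a blood gas and scan.
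3. Fit the free induction decays with Lorentzians for gas and RBC and a Voigt for membrane. Seed them from your own average, as human limits can shut out the pig peak.
4. Record the gap and both gas-referenced shifts. The membrane should wander only about 0.1 ppm, and matching movements implicate the reference.
5. Regress shift on PaO₂, trying a − b × ln(PaO₂) if the plot bends, and derive your timing from the predicted gap.
6. Compare like lobes. Should you later estimate PaO₂ from spectra, make linewidth and its interaction with shift prove useful in held-out pigs first.

Evidence for these numbers is slim, so let your own spectra decide. They do not carry over to other species or sick lungs, and regional oxygen mapping is unvalidated.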